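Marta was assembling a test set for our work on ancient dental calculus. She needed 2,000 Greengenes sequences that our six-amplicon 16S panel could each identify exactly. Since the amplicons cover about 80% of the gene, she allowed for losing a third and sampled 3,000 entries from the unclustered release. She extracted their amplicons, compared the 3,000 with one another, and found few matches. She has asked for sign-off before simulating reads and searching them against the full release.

The set is not ready. Comparing the sampled entries with one another misses nearly all their close relatives in the full release. Any one of those relatives removes uniqueness if its differences lie entirely in unread positions. For a panel like ours, only about two entries in five survive, so Marta probably has around 1,200 usable sequences.

She should begin by documenting how the reference is cleaned, for example by collapsing duplicates, expanding entries with at most three ambiguous bases and dropping the rest of the ambiguous entries. Next she should predict amplification for the complete release, tolerating about two mismatches per primer, and trim the products to the bases actually read, without primers. Entries with the same result in every region belong in one group, and a missing product counts as a distinct result. The share of entries that amplify and occupy a group alone is p. Repeating the count with successive regions will show what each adds.

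The sample size is then the smallest N for which Np − 2.33√(Np(1−p)) reaches 2,000, giving 99% assurance. At p = 0.39 she needs about 5,350 draws, and at 0.35 about 5,960. Her own count should replace these planning values, which derive from a single panel and database. Shorter reads or retained duplicates would lower p, and the formula makes no allowance for that. After drawing, she should verify uniqueness against the full release and confirm that the yield is near Np.

When she tests profiling, she should allocate reads by primer, estimate one set of abundances across all regions by maximum likelihood, and list unresolved sequences as groups. A mock community will provide precision and recall. She should also report exp(−Σ q ln q) for each organism, using its normalised candidate frequencies as q. A steep fall in this effective number of candidates does not mean it has reached one.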